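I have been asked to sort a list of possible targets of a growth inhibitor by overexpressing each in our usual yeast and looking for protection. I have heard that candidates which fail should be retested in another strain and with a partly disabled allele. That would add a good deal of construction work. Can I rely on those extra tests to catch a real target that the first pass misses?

Without them, I can lose a real target while every control behaves. Ferredoxin and copper show how. Extra Yah1 gives no detectable protection in W303, yet it protects BY4741. That rescue depends on BY4741's Hap1 mutation and is suppressed when HAP1 is restored. Weakening ferredoxin makes W303 copper-sensitive, so either extra test recovers this candidate.

For that pairing, the remedy works. With my inhibitor, a mildly defective host might reveal something or might add nothing, so I should treat it as another chance at detection. I also cannot just reach for the sickest strain in the freezer. In BY4741, loss of the methionine sulfoxide reductases erases Yah1 rescue, and loss of SOD2 turns it into sensitization.

The job needs these steps.

1. I will use our strain and a second background, such as BY4741, with antioxidant defenses intact in both.

2. I will titrate the inhibitor separately in each to slow growth moderately, leaving room to see an improvement.

3. I will compare each candidate with empty vector in the same host, with and without inhibitor, and check expression.

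4. For a positive control, I will express YAH1 from pCM190 in BY4741 without doxycycline, in yeast nitrogen base with 2% glucose and about 0.6–1.1 mM copper nitrate.

5. For candidates that do not protect, I will test a partial loss-of-function allele in our strain at a dose that barely inhibits its matching wild type. This asks whether the protein matters even when a surplus is useless.

6. I will follow up hits by measuring damage to the protein, since neighbors in a pathway can also restore growth.

The construction work is worth doing. I will budget for both tests and leave every first-pass failure on the list until it has been through them.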